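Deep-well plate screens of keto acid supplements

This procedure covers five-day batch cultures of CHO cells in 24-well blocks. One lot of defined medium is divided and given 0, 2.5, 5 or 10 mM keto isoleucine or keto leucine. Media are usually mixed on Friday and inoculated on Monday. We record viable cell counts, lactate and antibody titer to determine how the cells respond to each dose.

1. Assay riboflavin at every dose on Friday and again before inoculation. Keto isoleucine can deplete it in unused medium, perhaps by more than half at the top dose, and keto leucine may also degrade it. Your dose series could therefore hide an opposing vitamin gradient.
2. Quantify by standard addition or with a labeled internal standard, because ion suppression can resemble loss in LC-MS. Do not use thiamine as a proxy, since it stays essentially constant despite forming adducts.
3. Record pH, osmolality and keto acid concentration, which can also influence the response.
4. Include cell-free wells and assay them through day five. The loss rate is unknown, so these results and the weekend samples determine acceptable hold times.
5. If losses exceed assay variability, try dosing just before inoculation and excluding light, or replenish riboflavin. Reassay afterward, because these remedies are unproven.
6. Wherever riboflavin fell, compare wells with and without its restoration before crediting a response to the supplement. Riboflavin supports energy metabolism, but a lower level does not necessarily affect growth or titer.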